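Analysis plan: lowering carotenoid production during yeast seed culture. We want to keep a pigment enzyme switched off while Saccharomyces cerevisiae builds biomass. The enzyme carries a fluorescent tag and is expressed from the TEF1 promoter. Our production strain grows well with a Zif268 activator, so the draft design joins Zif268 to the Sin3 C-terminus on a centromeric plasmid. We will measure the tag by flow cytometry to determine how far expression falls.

A quick approval based on the healthy activator strain would wrongly assume that there will be cells to measure. Zif268 fused to the Sin3 C-terminus or Tup1 can prevent pickable colonies from forming, even at moderate expression. The likely reason is silencing at chance copies of its nine-base site. We therefore amend the design.

1. We will express TetR, an SV40 nuclear localisation linker and Tup1 as one fusion from the HAC1 promoter. TetR recognises 19 bases and permits normal colony growth, and Tup1 represses much more strongly than the Sin3 fragment.
2. We will insert four tet operators into the target promoter.
3. We will transform the production strain alongside an empty-vector control and require colonies within about three days before scheduling cytometry.
4. We will divide background-corrected fluorescence without repressor by that with repressor, using the modified promoter in both.
5. We will report any bright subpopulation and confirm that 50 µM tetracycline restores expression.

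The growth evidence is qualitative and narrow, so step 3 serves as our own check.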